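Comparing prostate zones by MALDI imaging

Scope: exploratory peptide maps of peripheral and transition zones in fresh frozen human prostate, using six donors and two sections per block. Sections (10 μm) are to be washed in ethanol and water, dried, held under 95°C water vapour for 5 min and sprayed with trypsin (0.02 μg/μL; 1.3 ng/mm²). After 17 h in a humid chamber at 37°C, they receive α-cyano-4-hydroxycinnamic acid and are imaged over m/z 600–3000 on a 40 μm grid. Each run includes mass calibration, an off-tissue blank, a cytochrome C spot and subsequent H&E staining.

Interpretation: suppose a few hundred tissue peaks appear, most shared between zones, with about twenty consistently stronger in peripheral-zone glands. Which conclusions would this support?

The result would suggest that the two zones share most of their detectable peptides, with about twenty candidate features enriched in peripheral-zone glands. Broad overlap is expected, since both zones contain the same abundant structural and secretory proteins.

That reading would be undone if the contrast arose from uneven digestion or matrix coverage. To produce it, however, the unevenness would have to favour peripheral-zone glands in donor after donor. Both zones receive the same washes, heating, trypsin and matrix, and spray or humidity gradients generally follow position on the slide. They would also tend to shift many peaks together. A small, recurring set that follows gland outlines on H&E is a poor fit for such an artefact. The blank helps exclude background ions, the cytochrome C spot checks trypsin activity, and the 40 μm grid is fine enough to compare gland-rich regions in each zone without averaging in most of the stroma.

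The straightforward reading therefore holds at the exploratory level intended. Average the duplicate sections so that the six donors are the replicates, and report each feature's m/z, relative intensity and consistency across donors. Naming the parent proteins would require MS/MS, and several peaks may come from one protein. The maps support largely similar zonal profiles with a reproducible peripheral-zone glandular signature worth identifying.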